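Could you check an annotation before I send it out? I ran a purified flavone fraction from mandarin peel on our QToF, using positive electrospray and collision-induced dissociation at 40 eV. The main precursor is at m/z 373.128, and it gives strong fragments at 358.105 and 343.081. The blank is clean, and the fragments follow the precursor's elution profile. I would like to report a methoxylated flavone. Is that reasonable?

A hasty report might count two methyl losses and claim exactly two methoxy groups. The losses do not give a full count, but your broader reading is right.

Methyl loss is misleading in pyrroloiminoquinone alkaloids, whose core apparently rearranges at this energy and releases •CH₃ or CH₄ even when the molecule has no methyl group. Your fraction contains flavones, which lack that core. Their aromatic methoxy groups readily lose •CH₃ by ordinary bond cleavage, so you can interpret the spectrum as usual.

First, check the differences. The fragments lie 15.023 and 30.047 Da below the precursor, matching one and two methyl radicals at 15.0235 Da each. Next, check the precursor formula. Protonated C₂₀H₂₀O₇ has a calculated m/z of 373.1282 and fits a pentamethoxyflavone. Then compare the spectrum with library entries recorded at a similar energy.

Report a putative pentamethoxyflavone, citing the methyl losses as support. If you need to distinguish isomers such as tangeretin and sinensetin, match the retention time and spectrum to standards.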